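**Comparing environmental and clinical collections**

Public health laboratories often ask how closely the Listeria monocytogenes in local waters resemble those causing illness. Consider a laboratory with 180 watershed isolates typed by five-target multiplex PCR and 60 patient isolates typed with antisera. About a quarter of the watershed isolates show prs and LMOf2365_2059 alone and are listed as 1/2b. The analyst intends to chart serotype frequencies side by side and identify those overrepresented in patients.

The chart must wait until the watershed 1/2b entries are verified. The PCR detects markers that strains can gain or lose without changing their antigens. Although this pair of bands normally means 1/2b, 3b or 7, it also appears in 4b strains of sequence type (ST) 782, which lack LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both inhabit surface water. Miscounting them depresses environmental 4b and 1/2a, exaggerating their apparent excess in patients. Controls and repeats cannot help, because the amplification is correct.

1. Store the band profile, final serotype and supporting method separately. Mark all 1/2b profiles provisional.
2. Flag any pure culture with prs, lmo0737 and LMOf2365_2059 together. Those characterized have been 1/2a. If LMOf2365_1900 is also present, the pattern indicates the 4b variant IVb-v1.
3. Sequence the provisional and flagged isolates, and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST). Disregard the software's PCR-serogroup field. Serotype 1/2a falls in lineage II, whereas true 1/2b and ST782 both fall in lineage I and must be separated by clone.
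4. Alternatively, test live cultures with complete O and H panels. O antigens separate 4b from 1/2b, and H antigens separate 1/2a from 1/2b.
5. If neither is affordable, screen with seven-locus MLST or extra lineage-specific and 4b-specific targets, bearing in mind that these markers can move too. Chart unverified isolates as "PCR profile IIb, serotype unconfirmed."
6. Where results conflict, accept serology or core-genome assignment. Examine the marker's flanking genes to tell a true loss from an assembly gap. Do not assume that one band pattern holds throughout an ST.
7. Recalculate the frequencies and draw the chart.

The PCR is accurate for most common clones, and no general error rate is known. Report a local one by dividing the number reassigned by the number of 1/2b-profile isolates independently checked.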